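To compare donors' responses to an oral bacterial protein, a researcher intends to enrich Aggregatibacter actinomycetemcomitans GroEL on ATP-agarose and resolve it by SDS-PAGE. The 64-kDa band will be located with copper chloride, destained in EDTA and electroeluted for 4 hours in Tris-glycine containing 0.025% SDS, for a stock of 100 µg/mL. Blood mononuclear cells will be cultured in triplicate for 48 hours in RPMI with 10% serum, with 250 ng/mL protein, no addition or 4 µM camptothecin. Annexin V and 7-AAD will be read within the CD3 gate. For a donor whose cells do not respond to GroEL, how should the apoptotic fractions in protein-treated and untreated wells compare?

The apoptotic fractions should be about the same, within the scatter of the triplicates. Both sets of wells will show the modest spontaneous death expected of T cells after 48 hours in culture, while camptothecin should give a higher Annexin V-positive fraction.

One might wonder whether chemicals from the purification could kill cells even in a nonresponding donor. SDS is the obvious candidate, since it is in the elution buffer. However, going from 100 µg/mL to 250 ng/mL is a 400-fold dilution. Even with no removal, 0.025% SDS becomes about 0.00006%, or roughly 2 µM. Damage to cells generally takes tens to hundreds of micromolar, and the albumin in 10% serum will bind much of this trace. Some SDS could concentrate with the protein during elution, but even a severalfold excess would leave a comfortable margin.

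The other reagents are less of a concern still. Copper is largely removed by the EDTA destain, and any remaining copper, EDTA or unpolymerized acrylamide is diluted first into the eluate and then 400-fold into the culture. Tris and glycine end up at harmless, roughly submillimolar concentrations.

Carryover is therefore too small to shift the comparison. Within the CD3 gate, both early apoptotic cells (Annexin V-positive, 7-AAD-negative) and late apoptotic or dead cells (positive for both) should remain at this donor's untreated baseline.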